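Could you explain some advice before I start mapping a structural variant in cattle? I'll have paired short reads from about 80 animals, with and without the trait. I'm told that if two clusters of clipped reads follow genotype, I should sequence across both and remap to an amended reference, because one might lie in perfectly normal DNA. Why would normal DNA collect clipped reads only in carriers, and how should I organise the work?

The reads come from somewhere else. An aligner puts each read at the best match available and soft-clips whatever does not fit. When carriers have a segment that the reference lacks, its reads get misplaced. One such segment can give a cluster at its true position and another at an intact site hundreds of kilobases away. Only carriers supply those reads, so both clusters follow genotype. This is established for a repeat-flanked segment at cattle KIT, and at other loci you should regard each cluster as a candidate until it is sequenced.

The anchor is probably a short repeat shared by the segment and the intact site. Why one copy attracts the reads when many exist is unsettled. Amending the reference works regardless, since it gives the reads their real source.

1. Extract high-molecular-weight DNA from animals of contrasting genotype. Choose homozygotes where possible, because the shorter allele amplifies preferentially.
2. Design primers in cleanly aligned sequence on either side of every cluster. Covering every site matters most, since solving one says nothing certain about the other.
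3. Run long-range PCR. Start with 10 touchdown cycles annealing from 70°C, falling 1°C per cycle, followed by 25 cycles at 60°C. Extend at 68°C, allowing 13 minutes for a 13 kb product.
4. Size the products on 1% agarose and sequence them with long reads.
5. Correct the consensus with short reads, locate it by BLAST and insert it into the reference. Adjust the junctions until clipping there stops.
6. Remap all 80 animals and examine each original site.

Expect clusters caused by the missing segment to largely clear. For any survivor, inspect spanning long reads from a homozygous carrier, where a flank-to-flank match to the original reference means the site is intact. Drop intact sites from your breakpoint list and call the variant from the sequenced junctions.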